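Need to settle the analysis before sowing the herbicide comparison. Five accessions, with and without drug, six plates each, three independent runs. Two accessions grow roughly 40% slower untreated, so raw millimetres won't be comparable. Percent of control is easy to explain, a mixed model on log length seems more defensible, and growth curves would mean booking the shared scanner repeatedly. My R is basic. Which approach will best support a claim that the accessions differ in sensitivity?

Use the mixed model on log length, and present the results as percent of control. Differences on the log scale are ratios, so this compares proportional inhibition regardless of baseline length. The accession by treatment interaction directly tests your claim.

With one row per seedling, accession, treatment and run coded as factors, control as the first treatment level and a unique ID for every plate, the R is short:

```r
library(lmerTest)
library(emmeans)
m <- lmer(log(growth) ~ accession * treatment + run +
  (1 | run:treatment) + (1 | run:accession) +
  (1 | run:accession:treatment) + (1 | plate), data = d)
anova(m)
e <- emmeans(m, ~ treatment | accession)
r <- contrast(e, "revpairwise")
confint(r, type = "response")
pairs(r, by = NULL, type = "response")
```

The last two lines give each accession's treated to control ratio with confidence intervals, then compare those ratios between accessions. Multiply the former by 100 for your figure and show the three runs as points. Check plot(m) for roughly even scatter. A singular fit message usually just means that one variance was estimated as zero.

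A few things need settling before you sow:

- Put all five accessions on every plate, with three or four seedlings each and shuffled positions, so plate differences affect them equally.
- Germinate without herbicide, transfer, mark the root tips and measure new growth, so late germination doesn't masquerade as sensitivity.
- Choose a dose giving about 50% inhibition and an endpoint before the fastest controls reach the bottom.
- Decide how to handle zero growth, which can't be logged. Substituting half your smallest measurable length is reasonable if zeros are rare.

If the model gives you trouble, calculate treated minus control mean log growth for each accession in each run, then analyse those fifteen values by ANOVA with accession and run as factors.

I'd skip growth curves unless you care about delayed effects or recovery. Spare effort is better spent on six or seven doses and ED50 estimates from the drc package, which you'd need to claim that one accession tolerates several times more herbicide.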